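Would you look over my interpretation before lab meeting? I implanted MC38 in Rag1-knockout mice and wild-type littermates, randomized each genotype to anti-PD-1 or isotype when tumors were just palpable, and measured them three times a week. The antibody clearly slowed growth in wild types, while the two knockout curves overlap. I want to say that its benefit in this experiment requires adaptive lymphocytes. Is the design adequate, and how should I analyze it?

A hasty review would reject your design for treating tumors too early, and would cost you an unnecessary experiment. That objection applies to partly depleted mice, whose remaining T cells can suffice against just-palpable MC38 and hide a host difference. In that case, one pilots anti-PD-1 alone at several sizes, including 100–200 mm³, and considers prior chemoradiotherapy if the hosts still do not separate.

Your Rag1 knockouts have no mature T or B cells. There is no residual T-cell pool to mask the defect, and your wild types show that the antibody works in this setting. The ordinary comparison is appropriate.

1. Check genotypes and treatment assignments against your records, and include every randomized mouse.
2. Calculate volume as length × width²/2, counting time from randomization. State how you handle unmeasurable tumors before taking logarithms.
3. Plot each animal's curve and mark humane-endpoint removals, since late averages can mislead once large tumors drop out.
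4. Fit log volume in a mixed model with genotype, treatment, time and all their interactions. Give each mouse a random intercept and slope, and inspect residuals for curvature.
5. Test genotype × treatment × time. Significance in one genotype and its absence in the other would not alone establish a difference.
6. Report the antibody effect within each genotype with its confidence interval. Using each genotype's own isotype arm allows for different baseline growth.

If the interaction supports what you see and the knockout interval excludes a meaningful benefit, your interpretation stands. You do not need larger tumors, radiation or cisplatin to make it.

Keep the wording about adaptive lymphocytes, because these mice lack B cells too, and avoid extending it to partial lymphopenia. MC38 responsiveness also differs among laboratories, particularly for larger tumors, so give your starting size and check that the wild-type benefit holds in your routine repeat.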